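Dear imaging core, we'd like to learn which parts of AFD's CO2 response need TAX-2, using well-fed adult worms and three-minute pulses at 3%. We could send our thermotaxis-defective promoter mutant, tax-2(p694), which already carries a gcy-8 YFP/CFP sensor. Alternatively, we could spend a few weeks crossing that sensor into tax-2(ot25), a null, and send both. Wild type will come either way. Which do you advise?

Dear colleagues, the quicker option takes a failed behaviour as proof that a gene is completely off. Impaired components often keep some activity, and a sensitive readout can then make them seem unnecessary. An overexpressed adrenaline receptor with an "uncoupling" mutation, for instance, still raises calcium substantially, probably thanks to amplification.

With p694 as your uncoupled mutant, you would conclude that AFD's late rise doesn't need TAX-2. That rise is enhanced in p694, yet absent in ot25. The reason is unsettled, and could involve residual expression, other neurons, background or sensor level.

Please do the cross and send both. The null reduces gcy-8 activity, so keep dim progeny and genotype them, or you may discard your homozygotes. We'll image 10–20 animals per genotype, with longer exposures for the null and matched wild types. Neither allele abolishes everything, so we'll score dip, late rise and removal spike individually.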